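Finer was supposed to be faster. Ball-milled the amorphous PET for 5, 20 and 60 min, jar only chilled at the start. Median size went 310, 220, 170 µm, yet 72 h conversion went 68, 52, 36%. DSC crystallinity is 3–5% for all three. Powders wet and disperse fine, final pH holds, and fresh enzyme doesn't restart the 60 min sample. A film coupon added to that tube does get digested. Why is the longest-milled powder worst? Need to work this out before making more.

My best bet is that milling, probably through frictional heat, has turned mobile amorphous PET into rigid amorphous PET, which resists enzymes but doesn't register as crystallinity. Your fresh enzyme and coupon tests fit: the liquid is fine, and the remaining solid is resistant.

Only the mobile fraction contributes to the heat capacity step at the glass transition, so compare its height (ΔCp) in your first-heat traces with unmilled PET, ideally in triplicate. Use modulated DSC if peaks obscure the baselines. The mobile fraction is ΔCp divided by 0.405 J/(g·K), and the rigid fraction is 1 minus the mobile and crystalline fractions. A step that shrinks with milling time, beyond replicate scatter, supports this explanation, though DSC can miss damage confined to the surface.

The second possibility is crystallisation during the digest, especially at 65 to 70 °C. Milling can shorten chains and leave strain and nuclei, and water lowers PET's glass transition. Cold crystallisation moving to lower temperature with milling time would be a strong hint. To check, hold each powder in buffer without enzyme at assay temperature for 6, 24 and 72 h. Dry at room temperature and run first-heat DSC at 10 °C/min, along with the stalled residue. Crystallinity rising fastest in the 60 min powder would confirm it. The enzyme-free samples matter because digestion itself enriches crystalline material.

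Third, DSC may understate crystallinity, because the figure is a small difference between two large peaks. X-ray diffraction or FTIR would help reveal that. Fourth is physical ageing, which shows as a growing enthalpy overshoot at the glass transition. Melting a little 60 min powder at about 280 °C after thorough drying, quenching in ice water and briefly regrinding cold should erase any of these structural changes. If it still digests poorly, check intrinsic viscosity for chain damage.

For the next batch, pre-freeze the PET in liquid nitrogen and mill for 5 min or less in total, in bursts of about 1 min with liquid nitrogen cooling between them. Sieve out the fraction you want and remill only the oversize. Check that both ΔCp and crystallinity match the unmilled PET. If you can't keep the jar cold, stay with the 310 µm powder or use cut film. If your existing powder is crystallising during digestion, it may go further at 55 to 60 °C with a longer digest.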